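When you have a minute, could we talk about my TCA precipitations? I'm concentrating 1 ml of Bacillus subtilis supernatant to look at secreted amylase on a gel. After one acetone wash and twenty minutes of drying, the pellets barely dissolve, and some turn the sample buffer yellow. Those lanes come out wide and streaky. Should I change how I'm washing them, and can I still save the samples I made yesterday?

Yes, wash more, and yesterday's samples are probably recoverable. The yellow means leftover TCA, which distorts lanes, while overdrying makes pellets hard to dissolve.

1. To rescue the samples, add 1 M Tris base, 1 µl at a time, until they turn blue. Heat at 70 °C for ten minutes with vortexing, spin and load the supernatant. For stubborn dry pellets, try 10 µl of 0.1 M NaOH for two minutes before adding buffer.
2. Next time, remove the TCA supernatant, spin again and pipette off the last drops.
3. Wash twice with 1 ml of ice-cold acetone, dispersing the pellet and spinning cold for five minutes at full speed each time.
4. Air-dry for only two to five minutes.

If blue samples still streak, load half as much.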